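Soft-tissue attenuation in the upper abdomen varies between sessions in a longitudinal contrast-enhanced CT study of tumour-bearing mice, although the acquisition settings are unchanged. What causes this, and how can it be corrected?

The likeliest cause is variation in contrast delivery and timing. Mice clear agents such as iohexol within minutes, so a small difference in delay or a partly missed tail vein injection changes enhancement considerably. Dose by that day's weight through a catheter, allow for dead volume, and fix the injection rate and scan delay. Weak enhancement in both the aorta and the organs points here, and a bright deposit in the tail confirms a leak.

Next comes physiology, because temperature and anaesthetic depth alter perfusion and clearance, while feeding changes the liver and gut contents. Keep mice near 37 °C at a similar breathing rate, and scan at the same time of day. Blurring or streaks near the diaphragm or stomach call for respiratory gating or a purified diet with fewer dense mineral particles.

A steady trend suggests carryover or disease. Nanoparticle agents can remain in the liver and spleen for weeks or months, making accumulation the first suspect if you use one. Pilot a smaller top-up dose in that case. The liver agent Fenestra LC can also build up in spontaneous pancreatic tumours over a day and persist for at least six days, so with that combination, check the tumour for residual contrast before reinjecting. Tumour necrosis, liver fat and declining renal function produce real changes that should be reported rather than corrected away.

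Scanner drift is also possible with unchanged settings. Keep the warm-up, centring and reconstruction consistent, and include sealed tubes of water and dilute iodine in every scan.

The quickest way to separate these is to measure air, back muscle, aorta, liver and spleen in your existing images. Shifts that include air and muscle suggest calibration, changes that track the aorta suggest delivery or physiology, and progressively brighter liver and spleen suggest retention.

From now on, take a precontrast scan each session, if the radiation dose allows, and report enhancement above that baseline. Existing data can be rescaled for drift using air and water, or approximately using unenhanced muscle. Normalising to aortic enhancement helps with dose differences but cannot fix mistimed scans, so use those only for volumes, provided the borders are clear.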